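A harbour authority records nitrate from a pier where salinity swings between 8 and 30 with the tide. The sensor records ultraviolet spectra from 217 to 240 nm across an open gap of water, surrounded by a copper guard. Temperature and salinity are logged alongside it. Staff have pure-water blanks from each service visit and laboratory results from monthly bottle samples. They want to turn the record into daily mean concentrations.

This sensor reads the ultraviolet absorbance of nitrate itself, with no reagents. Copper at an inlet is a hazard for Griess analysers, where leached metal, apparently as Cu(I), destroys the diazonium intermediate and lowers the dye yield. An optical reading of untreated water has no such intermediate. The guard can stay, and the ordinary calculation applies.

Begin with the light reaching the detector. At each wavelength, absorbance is A = −log10[(I − D)/(I0 − D)], where I is the sample intensity, I0 is the pure-water reference and D is the dark signal.

Absorbances add. In harbour water, the main contributions come from nitrate, bromide in sea salt, and a smooth background from organic matter and particles. Thus A = e × N + s × S + b. Here N is nitrate concentration, S is salinity, e and s are the instrument's calibration spectra including path length, and b is the background. One wavelength cannot separate these terms, which is why the whole spectrum is used.

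The procedure follows from that sum.

1. Calculate absorbance at each wavelength, and reject spectra in which turbidity leaves too little light.
2. Adjust s to the logged temperature using the manufacturer's correction, multiply by salinity, and subtract the result.
3. Fit the remainder by least squares as e × N plus a baseline that is linear in wavelength. Flag poor fits.
4. Use the service blanks to correct zero drift, and look for steps after cleaning that indicate fouled windows.
5. Compare the fitted concentrations with the bottles collected at matching times, as routine validation.
6. Average the accepted values for each day, noting any gaps that leave part of the tide unrepresented.

If the blanks and bottles agree with the sensor within its stated uncertainty, report those means. The guard calls for no extra test or correction.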